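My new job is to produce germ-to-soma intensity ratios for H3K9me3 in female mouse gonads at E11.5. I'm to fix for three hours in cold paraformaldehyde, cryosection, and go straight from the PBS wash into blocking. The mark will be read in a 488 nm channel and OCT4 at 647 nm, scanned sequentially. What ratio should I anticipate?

Bleed-through shouldn't trouble me, with such widely separated dyes scanned one after the other.

But a ratio between cell types only reflects abundance if the preparation lets me detect the target equally in both. Sharing a slide doesn't guarantee that. If processing penalises one type, normalising to the other leaves the error intact.

Here my denominator will stain normally, while my numerator may fall close to background. I could get a ratio near zero and call it erasure, when the mark is really retained with some reduction. Altered epitope availability is the suspected reason, but only suspected.

So routine fixation can give a false loss in these germ cells, and the known correction is additional fixation, not antigen retrieval. Between washing and blocking, I'll add 30 minutes in 4% paraformaldehyde at 37 °C and a brief rinse. One slide will get just ten minutes at room temperature, to expose any dependence on fixation. I'll also request fresh gonads for nuclear spreads, and trust a lowered ratio only if they agree with the fully post-fixed sections.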